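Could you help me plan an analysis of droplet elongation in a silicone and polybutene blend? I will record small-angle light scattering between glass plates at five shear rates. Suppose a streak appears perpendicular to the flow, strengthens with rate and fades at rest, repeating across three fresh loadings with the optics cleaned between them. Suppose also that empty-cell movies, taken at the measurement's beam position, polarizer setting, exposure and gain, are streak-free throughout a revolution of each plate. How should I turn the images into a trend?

You can read that streak in the usual way, as scattering from droplets elongated along the flow. Such streaks mislead when the fixture or optics produce them, sometimes at only a few plate positions. Your empty-cell movies cover every position at matching settings and show none. The streak also survives cleaning and reloading and responds reproducibly to shear, so it belongs to the blend.

1. Locate the beam centre and define the flow direction as 0°. Exclude the beam stop and check that the region you will analyse is not saturated. Keep the sectors around 90° and 270°, since they hold your signal.

2. At each rate, select frames taken after the pattern has stopped changing. Average them and subtract the average empty-cell image.

3. Choose one band of scattering vectors outside the beam stop and use it throughout. Average the intensity within that band in equal angular bins to obtain I(φ), the intensity against azimuth.

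4. Calculate an anisotropy index, A = −Σ I(φ) cos(2φ) / Σ I(φ), summing around the full circle. It is zero for a uniform ring and approaches one as the light concentrates at 90° and 270°. Record the peak positions and widths as well.

5. Process the resting images in the same way to establish a baseline.

6. Calculate A separately for each loading, then plot the mean and spread against shear rate. Treat the three loadings as your replicates, since successive frames from one loading are not independent.

The index reflects both droplet shape and orientation, so label it as scattering anisotropy and avoid quoting it as an aspect ratio. Go ahead with the streak unmasked, and report its growth as evidence of increasing elongation and alignment along the flow.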